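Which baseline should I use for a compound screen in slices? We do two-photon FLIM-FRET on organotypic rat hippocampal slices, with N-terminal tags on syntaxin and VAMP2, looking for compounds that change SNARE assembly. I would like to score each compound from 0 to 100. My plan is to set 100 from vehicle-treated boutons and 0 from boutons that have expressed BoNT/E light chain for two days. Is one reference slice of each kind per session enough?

Best answer: Change your zero before worrying about slice numbers. Those silenced boutons will probably still be about 15% bound, so your scale would subtract real binding and could give strong inhibitors negative scores.

Losing SNAP-25 stops fusion, and the cis complexes left by earlier fusion clear over a day or two. That removes nearly all the shaft signal. In boutons, however, syntaxin and VAMP2 stay associated, probably as binary complexes promoted by the active zone. FRET detects their proximity whether or not they can drive release.

Set your zero with donor-only slices, and check crowding with a syntaxin/syntaxin pair, which should show negligible binding. At matched, near-endogenous acceptor levels, report two numbers per compound: the shaft bound fraction for the cis pool, and bouton minus adjacent shaft for the bouton-specific pool. Choose shaft regions without docked vesicles.

Expect silenced boutons to sit at the vehicle bouton-minus-shaft difference or several points above it. These sizes come from cultured cortical neurons, so measure them in your slices before fixing any thresholds.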